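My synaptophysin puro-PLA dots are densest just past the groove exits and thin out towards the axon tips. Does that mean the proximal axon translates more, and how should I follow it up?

Not necessarily. Axons are bundled and most numerous at the groove exits, so the likeliest explanation is simply more axon per field.

- Reanalyse your images as dots per tubulin-positive area, or per 100 µm of isolated axon, in 50 µm distance bins. If the gradient flattens, axon density explains it.
- If it persists, consider protein arriving from somata or stray dendrites (stain for MAP2). Fast transport could cross even long grooves within minutes, so apply puromycin only to axons, keeping the somatic fluid level higher, and confirm that somata stay unlabelled. Measure crossover by labelling only somata in sister chambers, with levels reversed. If it is large, shorten the pulse to 2 to 5 minutes and remeasure. Freshly severed axons give the strongest test.
- Include no-puromycin and anisomycin controls, since groove exits can trap reagents.

A gradient that survives these checks supports greater proximal synthesis. Synaptophysin smFISH would then show whether it follows mRNA abundance.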